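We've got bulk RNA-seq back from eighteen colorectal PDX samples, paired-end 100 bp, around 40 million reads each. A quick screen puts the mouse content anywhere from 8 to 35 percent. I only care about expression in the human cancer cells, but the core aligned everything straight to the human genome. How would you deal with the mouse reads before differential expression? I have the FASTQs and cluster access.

I'd go back to the FASTQs and realign to a combined human and mouse genome. Conserved mouse reads map to human genes, and with contamination ranging from 8 to 35 percent, the existing counts could turn stromal differences into false hits.

Concatenate the GRCh38 and GRCm39 primary assemblies and their GENCODE annotations, prefixing chromosome names by species in both. Build one STAR index with sjdbOverhang 99, allowing roughly 64 to 100 GB of RAM. Count uniquely mapped pairs with featureCounts, using the correct strandedness, and keep only human genes before normalizing in DESeq2 or edgeR. Paired 100 bp reads separate well, and your worst sample should still have about 26 million human reads before mapping losses, so I'd keep all eighteen.

If you'd rather reuse the core's pipeline or run Salmon, xengsort will quickly give you human-only FASTQs. XenofilteR also works, but needs a matching mouse alignment.

Afterward, check that human COL1A1, PECAM1 and PTPRC are very low. High human PTPRC with B cell markers and little EPCAM suggests an EBV-associated lymphoma has replaced the carcinoma, a known problem in colorectal PDXs.

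Finally, plot mouse fraction against your groups and leading principal components, adding it as a covariate only if it still explains variation and isn't confounded with group. If several tumors share a patient, account for that in the design.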